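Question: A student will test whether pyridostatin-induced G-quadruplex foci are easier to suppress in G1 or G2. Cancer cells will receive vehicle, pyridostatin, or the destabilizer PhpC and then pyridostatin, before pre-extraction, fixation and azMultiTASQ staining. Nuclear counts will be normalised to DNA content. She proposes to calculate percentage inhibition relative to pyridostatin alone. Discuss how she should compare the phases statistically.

Model answer: G2 cells contain twice as much DNA, but the normalisation already allows for that. The weakness is that her percentage credits the antagonist with only one action. An agent that also alters the resting signal changes the level from which the response begins, and every later statistic inherits the error.

Extra foci due to PhpC would be scored as surviving pyridostatin foci. Inhibition would be underestimated, and any phase difference in that background could pass for a difference in susceptibility.

Although it is a destabilizer, PhpC alone can increase counts in this assay, around 1.5-fold in nuclei and more in cytoplasm, by an unknown mechanism. She should therefore add cells given only 20 µM PhpC for the same duration. For each phase and independent experiment, she should divide the combination's fold rise over PhpC alone by pyridostatin's fold rise over vehicle. A value below one supports suppression if pyridostatin clearly raises counts and the absolute increase also shrinks. Since that value also depends on how strongly each phase responds, she should compare the phases, paired by experiment, on the fraction of the response that survives: the foci gained over PhpC alone divided by those gained over vehicle.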